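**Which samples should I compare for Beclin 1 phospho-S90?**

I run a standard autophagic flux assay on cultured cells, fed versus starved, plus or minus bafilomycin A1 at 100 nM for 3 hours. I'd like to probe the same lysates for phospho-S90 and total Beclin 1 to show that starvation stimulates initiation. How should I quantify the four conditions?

Most people would first group both fed samples as negative controls, reasoning that a lysosomal inhibitor leaves initiation signals alone. However, your treatment raises phospho-S90 even with nutrients present, so that grouping can understate starvation's effect.

Take phospho-S90 over total Beclin 1 in each lane. Divide starved by fed using only the lanes without inhibitor, and report fed plus bafilomycin as its own treatment.

N-acetylcysteine can block the drug-induced band, suggesting oxidative stress, although support is limited. To check, pretreat extra fed wells at 5 mM for 1 hour, then add drug or vehicle.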